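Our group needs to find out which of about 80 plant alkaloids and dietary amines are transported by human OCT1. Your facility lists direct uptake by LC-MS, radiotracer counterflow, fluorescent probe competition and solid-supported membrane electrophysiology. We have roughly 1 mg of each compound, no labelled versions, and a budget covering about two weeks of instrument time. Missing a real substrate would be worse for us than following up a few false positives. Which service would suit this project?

Choose direct uptake by LC-MS, which demonstrates transport without labels and needs far less than 1 mg. Competition cannot distinguish substrates from blockers, while counterflow and electrophysiology can miss slowly transported compounds. Counterflow can also miss OCT1 substrates that slow tracer efflux instead of speeding it up, possibly by competing from inside the cell.

Compare OCT1 and empty-vector cells in triplicate at 1 and 10 µM for 2 minutes, adding a 10-minute point if capacity allows. Include sumatriptan as a positive control. Allow about three days for method setup, five for screening and two for confirmation. To save instrument time, incubate compounds singly and pool lysates of different masses.

Follow up anything above about 1.5-fold over control, with and without an OCT1 inhibitor. Lipophilic alkaloids can hide transport behind passive uptake, so retest high-background negatives at 30 seconds. Electrophysiology is a useful fallback for those and for compounds that are hard to detect.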